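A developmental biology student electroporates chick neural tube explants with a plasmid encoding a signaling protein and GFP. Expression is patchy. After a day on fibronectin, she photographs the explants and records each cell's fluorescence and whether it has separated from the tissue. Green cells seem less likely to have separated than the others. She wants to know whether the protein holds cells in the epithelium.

**1. Does her observation show that the protein restrains departure?**

No. Nonfluorescent cells share junctions, matrix and medium with green ones. A protein that drives its neighbors out could produce the same picture while increasing total departure, which is the opposite of her interpretation.

**2. What should she compare?**

She needs explants given GFP alone, cultured in their own dishes and matched for stage, size and electroporation efficiency. With D defined as separated cells divided by counted cells, she calculates D(test) − D(control) for all cells, for GFP-negative cells and for GFP-positive cells, always pairing like with like. She repeats this for each independent electroporation. The first difference tells her whether departure rose or fell, and the other two locate the change.

**3. Would extra departure among negative cells prove that they received a signal?**

It would only be consistent with that, since they might express weakly or have lost the plasmid. She can check by combining separately labeled, never-electroporated cells with test or control tissue and counting how many labeled cells leave.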